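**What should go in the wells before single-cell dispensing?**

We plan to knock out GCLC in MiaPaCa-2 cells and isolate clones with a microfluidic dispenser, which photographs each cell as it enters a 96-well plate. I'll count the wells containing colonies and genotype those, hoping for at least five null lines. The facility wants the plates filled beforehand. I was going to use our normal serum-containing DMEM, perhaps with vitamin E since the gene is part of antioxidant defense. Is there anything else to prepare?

**Best answer**

Change the medium, because that matters more than how gently you dispense. Without supplements, most GCLC-null MiaPaCa-2 cells die within three to four days, and neither vitamin E nor N-acetylcysteine rescues them. Vitamin E seems sensible because GPX4 needs glutathione to prevent ferroptosis, but these cells die without a significant rise in lipid hydroperoxides. About half of the death depends on caspases, and the rest is unexplained.

1. Prepare DMEM with 7.5% FBS. Add 3 mM reduced glutathione, freshly dissolved in water, and 100 µM β-mercaptoethanol. Include both, since glutathione alone supports about four days of growth but gives almost no colonies.
2. Dispense single transfected cells into this medium 24 hours after transfection, and incubate at 37 °C with 5% CO2.
3. Use the same recipe at every feed. It largely prevents death, but the knockouts remain depleted of glutathione and grow more slowly than wild type, so keep the small colonies.
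4. Confirm each knockout by immunoblotting and sequencing.
5. To measure colony formation in an expanded clone, plate 1,000–3,000 cells per 60 mm dish and stain with 5% Giemsa at days 10 and 17.
6. Results differ between labs, so test spare cells from your clones in three media: unsupplemented, the full recipe, and 10 µM vitamin E alone. Compare propidium iodide staining after 72–96 hours. Include an xCT knockout with and without vitamin E to show that your stock blocks ferroptosis.

Should vitamin E rescue your clones, confirm lipid peroxidation with BODIPY C11 and add ferroptosis protection. Failure of both treatments would call for screening other media by colony formation. The expected result is that only the full recipe protects them, so send the facility plates filled with fresh glutathione plus β-mercaptoethanol medium and expand your five lines in it.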